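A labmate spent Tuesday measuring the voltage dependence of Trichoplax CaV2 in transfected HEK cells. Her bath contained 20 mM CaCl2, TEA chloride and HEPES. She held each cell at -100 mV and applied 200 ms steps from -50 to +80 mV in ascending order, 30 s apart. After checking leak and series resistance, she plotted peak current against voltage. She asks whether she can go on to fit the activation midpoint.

Review: She can proceed. Ascending steps mislead with this channel when Ba2+ carries the current, because responses then dwindle over successive pulses despite long rests. That situation calls for 50 ms at -200 mV just before each step. Her charge carrier is Ca2+, however, and this channel's Ca2+ currents are stable at 30 s intervals. A prepulse would strain her seals for no benefit. She should fit the existing curves in the usual way and report the midpoint together with the bath's calcium concentration.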